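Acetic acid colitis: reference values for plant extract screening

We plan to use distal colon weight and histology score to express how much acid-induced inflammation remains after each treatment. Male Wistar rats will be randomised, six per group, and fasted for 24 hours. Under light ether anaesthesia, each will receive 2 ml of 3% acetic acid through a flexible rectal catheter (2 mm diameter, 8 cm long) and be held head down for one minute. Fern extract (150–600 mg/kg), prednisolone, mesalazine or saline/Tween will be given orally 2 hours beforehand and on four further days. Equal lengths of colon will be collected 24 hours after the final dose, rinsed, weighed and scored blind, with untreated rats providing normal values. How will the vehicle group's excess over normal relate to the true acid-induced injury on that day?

Colon weight per fixed length responds to oedema, infiltrating cells, exudate and repair tissue, while histology registers ulceration, crypt loss and inflammation. Neither identifies the cause. Because the normal rats are untreated, the vehicle group's excess formally includes everything done to that group, including catheterisation, fluid instillation and gavage.

The useful question is what would be seen if the acid were left out. A flexible 2 mm catheter is narrower than a rat's faecal pellet, and 2 ml of bland fluid causes only brief distension. At most, this should leave slight redness or a superficial abrasion, which colonic epithelium repairs within hours to a couple of days. Collection comes about five days later. By contrast, 3% acetic acid causes extensive epithelial necrosis and submucosal oedema, with ulceration and thickening that normally remain evident at that time. To distort the comparison, handling would have to produce a sizeable fraction of that lasting damage. This would take something like a perforation, which would be occasional and recognisable at necropsy. Fasting, brief ether exposure and ordinary oral amounts of saline/Tween are likewise unlikely to leave distal colitis.

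Weight could also mislead through retained faeces or shortening of the inflamed bowel. Rinsing removes the former, and the latter increases weight per length as part of the injury itself. Some healing will have occurred by collection, but that is properly included in a measure of what remains on that day.

The vehicle group's excess over normal should therefore closely represent the acid-induced injury present at collection, with a negligible procedural contribution. A saline-instilled sham would be expected to look essentially normal. The planned references are suitable for expressing residual inflammation as treated minus normal, divided by vehicle minus normal, with weight and histology reported separately and the ordinal histology ratio treated as approximate.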